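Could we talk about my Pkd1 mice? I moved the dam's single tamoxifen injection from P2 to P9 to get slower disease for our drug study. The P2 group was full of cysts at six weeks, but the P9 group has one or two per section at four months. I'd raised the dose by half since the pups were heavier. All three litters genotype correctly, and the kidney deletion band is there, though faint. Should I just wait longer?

I wouldn't count on waiting. My best bet is that too few cells lost Pkd1, so I'd return to P2 and titrate the dose down, since fewer deleted cells generally means slower disease. There are two likely causes, and you may have both.

1. There was too little deletion, which fits the faint band. With one injection to the dam, kidney Pkd1 deletion can fall far faster with age than pup growth predicts, to perhaps 1% by P9, so raising the dose by half is unlikely to compensate. Delivery, Cre activity or access to the locus could be responsible.

2. Some deletion came too late. Losing Pkd1 before about P13 causes rapid disease, whereas later loss takes months to produce cysts. Delivery through milk lasts several days, so a P9 injection approaches that switch.

To tell them apart, measure deletion in three or four P9 kidneys alongside stored P2 and uninduced tissue, bearing in mind that cyst growth inflates the P2 figure. Use calibrated qPCR or ddPCR across the recombined junction, sensitive to 1% or less. Measuring loss of the floxed region is too noisy at that level, and can undercount if excised DNA persists as circles. Deletion of a few percent or less points to the first cause. Substantial deletion with dilated tubules points to timing, and would justify keeping the rest to six or seven months.

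If you need later induction, pilot direct, repeated dosing, which gives better control of delivery and timing. I'd compare about 15 mg/kg on P10 and P11 with about 150 mg/kg daily on P18 to P20, both given orally to the pups. The early schedule typically gives disease within weeks, and the later one over roughly three to four months, which probably suits your drug study better. Both depend on your Cre driver.

Use five or six mutants per P2 dose or later schedule across several litters, plus a few from each to check Pkd1 deletion a week after dosing. Follow blood urea, then measure cystic index and kidney weight relative to body weight.

For the study itself, balance treatment arms by litter, sex and, if you have ultrasound, baseline kidney volume, because variation in severity can easily hide a drug effect.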